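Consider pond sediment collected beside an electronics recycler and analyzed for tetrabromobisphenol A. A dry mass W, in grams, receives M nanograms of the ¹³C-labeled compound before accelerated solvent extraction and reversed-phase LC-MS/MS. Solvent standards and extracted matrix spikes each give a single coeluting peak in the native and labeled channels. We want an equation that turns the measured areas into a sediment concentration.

Start by deciding which peaks carry the analyte, using the extracted label as the guide. With 6'-OH-BDE 100, extraction promotes conversion of both isotopic forms into an earlier-eluting OH-pentaBDE. If a fraction f converts, the parent retains only 1 − f of the material, so both peaks must be summed in each channel. Here the analyte is tetrabromobisphenol A and its extracted label gives one peak, so there is no product term.

Let C be the concentration in ng/g. The sample initially holds CW nanograms of native compound. If a fraction e reaches the vial and the response per nanogram is k, the native area is keCW.

Assuming the label experiences the same losses and ion suppression, its area is k′eM. Dividing cancels e and gives R = (k/k′) × CW/M.

Calibrating R against the native/labeled concentration ratio supplies the slope a, which estimates k/k′, and an intercept b. Rearranging gives C = [(R − b)/a] × M/W.

The ordinary single-peak ratio is therefore correct. Check its accuracy with native matrix spikes as usual.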